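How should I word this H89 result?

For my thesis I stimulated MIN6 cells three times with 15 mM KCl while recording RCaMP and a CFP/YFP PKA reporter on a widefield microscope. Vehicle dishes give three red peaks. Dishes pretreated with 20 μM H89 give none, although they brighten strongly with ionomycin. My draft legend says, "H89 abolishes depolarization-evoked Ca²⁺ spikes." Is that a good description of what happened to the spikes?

The usual practice is to trust a flat trace once ionomycin works, but that control says nothing about small spikes. MIN6 cells can keep spiking in H89 with no visible RCaMP response. The probable cause is its weak affinity (Kd roughly 1 μM in early versions), although the evidence is thin and direct drug interference isn't excluded.

You can settle your legend with YC-Nano50, whose Kd is about 50 nM.

1. Co-express it with RCaMP in parallel dishes without the PKA reporter, which occupies the same channels.
2. Repeat your three pulses in both sets, with vehicle or H89. Pretreat, and keep H89 in the washes.
3. Plot background-subtracted yellow/cyan and red signals relative to baseline. Both should follow each vehicle pulse.
4. Score YC-Nano50 rises that track KCl, recover, and exceed plain buffer swaps.

If those survive, write, "Spikes persisted under H89 in parallel cells but were not detected by RCaMP." Avoid "unchanged," because YC-Nano50 saturates and buffers. If nothing responds, rule out saturation at rest, then write "no detectable spikes."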